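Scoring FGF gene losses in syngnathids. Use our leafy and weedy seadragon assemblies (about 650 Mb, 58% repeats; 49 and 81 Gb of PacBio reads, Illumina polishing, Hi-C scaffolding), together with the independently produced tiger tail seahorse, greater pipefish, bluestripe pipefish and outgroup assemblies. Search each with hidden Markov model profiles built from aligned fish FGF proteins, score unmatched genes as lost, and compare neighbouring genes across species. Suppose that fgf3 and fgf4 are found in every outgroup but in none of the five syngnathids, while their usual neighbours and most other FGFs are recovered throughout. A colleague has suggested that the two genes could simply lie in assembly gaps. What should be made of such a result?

Scoring absence from an assembly relies on the locus being assembled and the gene remaining recognisable, so both deserve a look in these fish.

Your colleague's concern has some basis. These genomes are repeat-rich, and fgf3 and fgf4 are normally adjacent, so one gap could hide both. But your reads give roughly 75-fold and 125-fold coverage, and long reads span most ordinary repeats. More importantly, a gap would have to remove the same genes in five species, including independently produced assemblies, while sparing their neighbours and every outgroup. Even a generous 10% chance per assembly makes five chance omissions roughly one in 100,000. A shared hard-to-sequence region would undermine that independence, but it would have to defeat every assembly, and would probably leave contig breaks at the locus. That is possible but unlikely.

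Sequence divergence could also hide genes. However, FGFs have a conserved core, and these profiles recover most other family members in the same species. Functional copies would be more likely to give weak hits than none, provided you search the translated genome as well as annotated proteins.

I would report this as loss of fgf3 and fgf4, most parsimoniously in the common ancestor of the sampled syngnathids, possibly through a single deletion. To answer your colleague directly, show that the flanking genes are joined by continuous sequence with spanning PacBio reads, rather than only by a Hi-C join, and search the raw reads for both genes. I expect those checks to confirm the loss.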